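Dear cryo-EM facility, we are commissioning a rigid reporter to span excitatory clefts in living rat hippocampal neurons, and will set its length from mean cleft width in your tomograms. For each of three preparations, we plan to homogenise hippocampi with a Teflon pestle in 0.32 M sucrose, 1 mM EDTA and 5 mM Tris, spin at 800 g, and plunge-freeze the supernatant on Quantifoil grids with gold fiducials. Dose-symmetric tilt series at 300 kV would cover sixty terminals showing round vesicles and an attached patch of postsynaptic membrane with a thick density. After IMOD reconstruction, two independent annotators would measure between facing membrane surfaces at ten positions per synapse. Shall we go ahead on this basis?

Your tomograms will show how far apart two membranes lie at the moment of freezing, so I am asking whether that distance will still be the one the reporter meets in a living neuron.

Vitrification avoids the shrinkage of fixation and dehydration. Round vesicles and a thick postsynaptic density are reasonable markers of excitatory contacts. Sucrose reduces contrast, and the missing wedge blurs some membrane orientations, but clefts seen edge-on should remain measurable. None of these seems likely to undermine the design.

The preparation troubles me more. Cleft spacing depends partly on adhesion complexes, including cadherins and neurexin-neuroligin pairs, whose rigidity or binding requires calcium. Homogenising in 1 mM EDTA without added calcium strips that support, while the very low ionic strength alters electrostatic interactions across the gap. Shearing also leaves the postsynaptic membrane as a patch, without the intact spine behind it. The cleft could widen, collapse locally or become uneven, and I can't confidently predict the net direction.

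It is tempting to treat an attached patch as evidence of preservation, but calcium-independent links could hold it on at a different spacing. An altered cleft would then still meet your selection criteria, and the surviving contacts may favour the toughest synapses. Both annotators and all three preparations could agree closely because they share the same bias. With a cleft of roughly 20 to 25 nm, an error of a few nanometres could matter to a rigid reporter. Omitting EDTA would help, but would leave the low salt and mechanical disruption.

I would make one change before fixing the length: take the measurements from intact synapses of rat hippocampal neurons grown on grids and plunge-frozen from physiological saline containing calcium and magnesium, imaging thin regions with your existing workflow. I am fairly sure the homogenate risks an unrepresentative width, though the size of the error is uncertain.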